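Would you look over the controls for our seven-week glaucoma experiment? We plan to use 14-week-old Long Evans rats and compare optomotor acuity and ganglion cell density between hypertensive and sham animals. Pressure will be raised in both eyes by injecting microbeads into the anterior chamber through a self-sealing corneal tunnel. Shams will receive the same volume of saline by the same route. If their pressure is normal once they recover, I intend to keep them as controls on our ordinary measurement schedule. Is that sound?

Yes, that is sound. The sham that goes wrong after a normal early reading is one that leaves a suture encircling the eye. In Long Evans rats, a snug loop of that kind brings on sustained hypertension weeks later in about half of eyes. Your controls receive saline through a tunnel that seals itself, so they have no loop to tighten and no buried thread to scar around. You can run the standard bead design.

1. Accustom all the rats to handling and rebound tonometry, then record baseline pressure and optomotor acuity.

2. Randomise whole animals to beads or saline, and code their identities so that the people testing vision and counting cells do not know the groups.

3. Give both groups the same anaesthetic, corneal entry, injection volume and aftercare. Mix bead and saline animals within each surgical session so that the day of surgery does not track treatment.

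4. Check recovery and take the postoperative pressure as you intended.

5. Follow your ordinary tonometry schedule in both groups, at a consistent time of day. These readings describe how much pressure exposure the beads produce relative to saline.

6. At seven weeks, repeat the acuity test under the baseline lighting conditions. Collect the retinas and count ganglion cells in fields at matched distances from the optic nerve head.

7. Average the two eyes of each rat, or fit a model with rat as a random effect, because eyes from one animal are not independent. Report each group difference with its confidence interval.

Saline injection matches the anaesthesia, puncture and added fluid while leaving out the beads that block drainage, which is the comparison you want. Go ahead with the saline animals as your controls, on the schedule you already have.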